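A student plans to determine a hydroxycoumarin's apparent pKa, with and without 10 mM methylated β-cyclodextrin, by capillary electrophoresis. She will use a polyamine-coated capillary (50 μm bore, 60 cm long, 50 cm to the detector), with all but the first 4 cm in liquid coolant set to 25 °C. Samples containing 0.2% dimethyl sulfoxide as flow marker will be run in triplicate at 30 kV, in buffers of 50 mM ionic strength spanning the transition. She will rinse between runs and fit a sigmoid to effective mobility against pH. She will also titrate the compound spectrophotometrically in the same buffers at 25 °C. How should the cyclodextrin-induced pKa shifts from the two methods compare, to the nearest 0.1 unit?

Effective mobility reports the fraction of coumarin carrying charge, while absorbance reports the fraction with the phenolate spectrum. With rapid binding and cyclodextrin in excess, both follow the same apparent ionization equilibrium. Complexation slows the anion and may alter its spectrum, and cyclodextrin slightly raises viscosity, but these effects change the sigmoid's plateaus rather than its midpoint. If neither form bound preferentially, both methods would show no shift.

Joule heating could move the electrophoretic midpoint. Assuming a conductivity of roughly 0.4 S/m, 30 kV drives about 40 μA and dissipates about 2 W per metre. That might warm the cooled section by a few degrees and the uncooled inlet by roughly 20 degrees. The inlet is only 8% of the distance to the detector, however, and protonation and binding re-equilibrate rapidly beyond it, so the average excess is around 5 degrees. At roughly 0.01 to 0.02 unit per degree, each pKa might move by 0.05 to 0.1.

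The shift is a difference between two such values. Neutral methylated cyclodextrin barely changes conductivity, so each buffer heats almost equally with and without it, and most of the error cancels, including that from differences between buffers. Warming also weakens binding, which does not cancel, but a 0.1 unit error would require the ratio of the two forms' binding factors to change by about 25%. A change of roughly 10% or less is more plausible, amounting to a few hundredths of a unit.

The two cyclodextrin-induced shifts should therefore agree, with an expected difference of 0.0 to the nearest 0.1 unit.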